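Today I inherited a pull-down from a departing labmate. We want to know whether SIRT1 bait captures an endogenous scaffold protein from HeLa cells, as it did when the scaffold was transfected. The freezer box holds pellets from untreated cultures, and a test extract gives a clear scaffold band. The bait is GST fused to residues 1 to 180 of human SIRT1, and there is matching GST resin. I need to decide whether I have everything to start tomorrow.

Untreated pellets give me pause whenever the bait is a sirtuin. If capture depends on the active site recognizing an acylated lysine, the cell's own enzymes may have erased that feature before harvest, however good the input looks. That would call for fresh cultures given nicotinamide for a day.

This construct, though, ends at residue 180, well before the catalytic domain. It has no acyl-lysine pocket, so the enzyme's preference for substrate over product does not come into it. I am testing docking to the N-terminal region, and I have no reason to build up acylated prey first. The frozen pellets will do.

I will lyse them cold, clear the extract and save some as input. About 500 µg will go onto 30 µg of immobilized fragment overnight at 4°C, with an equal portion on GST resin. After five washes I will blot both beside the input. A band enriched over GST will support association with this region, though another lysate protein could be bridging the two.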